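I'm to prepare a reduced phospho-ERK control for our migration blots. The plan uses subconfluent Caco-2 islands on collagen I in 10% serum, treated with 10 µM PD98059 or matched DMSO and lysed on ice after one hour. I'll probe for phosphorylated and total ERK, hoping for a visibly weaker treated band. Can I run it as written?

I'm counting on an inhibitor to lower the output of a network that can push back. That expectation is vulnerable when other routes bypass the blocked step, or when the cells have time to rebound. In this line, a FAK inhibitor can raise phospho-ERK at both one and 24 hours while reducing FAK phosphorylation and migration. Labs differ on that response, so it needs early and late checks in any culture given a FAK inhibitor.

But PD98059 acts on MEK, the kinase that directly phosphorylates ERK, and I'm harvesting at one hour. Under these conditions it roughly halves the signal at that time. The rebound seen after a day cannot happen in cells I have already lysed.

I'll go ahead with the one-hour treatment, load the pair side by side, and express the treated phospho/total ratio relative to DMSO.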